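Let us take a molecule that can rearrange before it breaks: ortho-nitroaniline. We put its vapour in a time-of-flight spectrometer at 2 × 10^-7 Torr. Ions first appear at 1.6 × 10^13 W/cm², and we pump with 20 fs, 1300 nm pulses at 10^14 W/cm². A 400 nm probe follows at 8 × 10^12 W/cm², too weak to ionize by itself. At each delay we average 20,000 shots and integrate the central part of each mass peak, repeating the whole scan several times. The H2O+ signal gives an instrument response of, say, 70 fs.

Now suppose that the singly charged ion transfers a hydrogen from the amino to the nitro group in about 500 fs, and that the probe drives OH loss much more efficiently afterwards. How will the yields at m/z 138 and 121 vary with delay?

I start with what the probe can change. It cannot ionize ground-state molecules, so once the pulses separate it mainly redistributes the ions made by the pump. An early probe meets mostly unrearranged cations, while a later one meets more of the hydrogen-transferred form and converts more of m/z 138 into m/z 121. Fragmentation that happens without the probe adds a constant background.

I do wonder about dications, since the pump is about six times the appearance intensity. Could their dynamics imitate this exchange? The intact dication appears at m/z 69, so it cannot contaminate 138. To supply a singly charged 121 fragment, it would have to expel a charged partner such as OH+, releasing a few electronvolts and spreading the signal towards the wings of the peak. Integrating the centre reduces that contribution, although it does not eliminate it. To change the answer, this particular channel would need a delay dependence comparable to that of the monocation, which is made throughout the much larger, weaker region of the focus. That seems unlikely, and it would not explain a matching loss at 138.

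I also consider pulse overlap, where the combined fields can increase ionization. That may produce a spike, but a 70 fs response is about seven times shorter than the rearrangement, leaving most of the kinetics clear.

I therefore expect flat baselines at negative delay and possibly a brief feature or step at zero. After that, m/z 138 should fall and m/z 121 should rise with a shared time constant of about 500 fs. For first-order transfer, both changes follow 1 − exp(−t/500 fs), slightly smoothed by the instrument response, and are about 95% complete by 1.5 ps. The gain at 121 may be smaller than the loss at 138 if some ions fragment further.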